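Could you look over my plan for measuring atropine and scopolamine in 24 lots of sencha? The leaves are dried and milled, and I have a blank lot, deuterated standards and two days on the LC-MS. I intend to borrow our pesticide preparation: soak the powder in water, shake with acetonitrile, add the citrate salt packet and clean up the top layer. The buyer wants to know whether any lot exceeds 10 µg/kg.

A quick run could show recoveries near 100% while leaving you too little signal at 10 µg/kg. Deuterated standards disappear along with the analytes, so their ratios conceal losses.

The step to change is the soak, which markedly shrinks these peaks in spiked tea. Both alkaloids are over 99% protonated at citrate pH, and they probably stay in the water you discard.

Add your labeled standards to 2.5 g of dry sencha, then add 20 mL of acetonitrile alone. Vortex for one minute and shake for 30 minutes. Add about 1.6 g of citrate salt mixture, vortex, centrifuge, clean up and concentrate.

The evidence for skipping water is limited, so first prepare your blank lot both ways with equal acetonitrile volumes. Divide the raw area of a spike added before extraction by that of an equivalent spike added afterward. Restore the soak only if this recovery and the peak sizes favor it. Before clearing any lots, check a naturally contaminated sample against acidified aqueous methanol extraction, since plant fragments may release alkaloids less readily than spikes.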